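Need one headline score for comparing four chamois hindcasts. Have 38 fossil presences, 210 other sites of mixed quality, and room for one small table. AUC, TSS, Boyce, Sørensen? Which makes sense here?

I'd use AUC, scoring the 38 presences against the 210 other sites. It needs no threshold, and comparing fossil sites with each other partly controls for where bones survive and get excavated. Describe the 210 as background, since many could have had chamois without recording it.

Boyce is unstable with only 38 presences, though it would be attractive with a few hundred and no comparison sites. TSS suits a question about binary range maps, but the threshold can change your ranking. Sørensen usefully emphasises presences, but it also needs a threshold, depends on prevalence and still penalises predictions where chamois went unrecorded.

Give each hindcast one row, showing AUC with its 95% interval, the difference from the best model with its interval, and AUC against only the better sites, say those with at least five other identified mammal species. That last column shows whether site quality changes the ranking. All four scores may be lower there if the discarded sites lay mostly in places the models easily reject. Use identical sites for all four models, watching for any that fall under one hindcast's ice or sea mask.

Get the intervals from 2,000 paired, stratified bootstrap resamples, resampling whole localities if some contribute several layers. Expect roughly 0.08 to 0.10 either side of each AUC, although paired differences can be tighter. If their intervals include zero, report that the fossils cannot separate those models.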